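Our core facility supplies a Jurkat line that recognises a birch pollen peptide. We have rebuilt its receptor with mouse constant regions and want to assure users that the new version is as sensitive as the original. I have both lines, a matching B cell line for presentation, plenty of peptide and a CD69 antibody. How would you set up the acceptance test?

The usual test is an overnight coculture at one generous peptide dose, and it could pass an inferior replacement. Given that long, a version with only about a tenth of the sensitivity can accumulate just as much CD69, because the better version has stopped gaining.

Base acceptance on a 4-hour stimulation. That figure is a starting point with modest evidence behind it, so first examine 2, 4, 6 and 20 hours. Keep a time when the better responder is clearly positive but short of its plateau.

Verify similar CD3 expression and ligand binding per unit of CD3. Then run a peptide series in triplicate, using 100,000 reporters and 50,000 B cells per well. Stop vehicle, receptor-negative and anti-CD3 wells together with the rest, and require matching anti-CD3 responses. Gate out dead cells and CD20-positive presenters, and read both CD69 brightness and percentage positive.

Divide the dose the new version needs by the dose the original needs for the same signal, and compare that ratio with a tolerance chosen beforehand. Confirm an apparent match with an earlier sample or CD3ζ phosphorylation.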